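How much can one identifier tell you? Ocean microbiologists estimate how many cells carry a pathway by counting DNA fragments that match one gene, such as phnJ. The answer can be several times that given by an obligatory partner gene, probably because fragments of other genes match too. Whatever passes a lone test inherits the target's name.

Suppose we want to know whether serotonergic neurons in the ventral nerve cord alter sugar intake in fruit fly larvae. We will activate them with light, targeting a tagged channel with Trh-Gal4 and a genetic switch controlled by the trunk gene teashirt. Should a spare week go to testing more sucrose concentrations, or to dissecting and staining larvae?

Teashirt is our lone test of location. The mechanism differs from sequence matching, but any brain neuron that passes would likewise be misfiled, and its influence awarded to the cord at every concentration.

Choose the staining. In adults, this intersection can retain a few lateral subesophageal and posterior lateral protocerebral brain neurons, the former apparently sugar-responsive, judging by position. Longer sips in starved adults therefore belong to all three groups until each is tested. In larvae this is only a suspicion, so image the tag alongside serotonin in several brains, and name every labelled group in the conclusion.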